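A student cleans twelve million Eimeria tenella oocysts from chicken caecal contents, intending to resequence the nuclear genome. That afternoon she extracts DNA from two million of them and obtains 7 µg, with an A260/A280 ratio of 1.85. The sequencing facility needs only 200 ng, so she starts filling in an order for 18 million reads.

**What will she mostly sequence?**

She will probably sequence host and bacterial DNA, because two million unsporulated oocysts hold only about 0.24 µg.

**What should she do instead?**

She should agitate the remainder in 2% potassium dichromate at 21°C for about five weeks before washing and extracting. Coverage can improve dozens of times, probably through contaminant decay. Evidence for this timing is limited, so weekly qPCR should confirm that nuclear copies per nanogram have plateaued.

**Should she stop at sporulation to limit organellar reads?**

No. Most improvement comes much later, and organelles contribute only about 6% of parasite DNA.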